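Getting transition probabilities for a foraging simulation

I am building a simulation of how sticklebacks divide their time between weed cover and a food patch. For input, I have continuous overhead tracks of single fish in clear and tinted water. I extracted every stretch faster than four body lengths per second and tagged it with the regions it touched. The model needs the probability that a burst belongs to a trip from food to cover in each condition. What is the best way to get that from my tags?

Simply converting those tags to proportions would probably give you simulated fish that return to cover too seldom. A fish can ease away from the food, burst, and glide into the weeds. Your threshold keeps only the burst, so a complete crossing may be tagged food only, cover only or neither. If tint changes where fish accelerate, identical routes could even produce different parameters.

Go back to the tracks and join fragments of the same movement. Add 1 s before and after each burst, retag the longer path, and record the order of visits. Split "both" by direction, fit a multinomial model with water condition as a predictor and fish-specific intercepts, and take the predicted food-to-cover probability.

The right margin for your fish is uncertain, so see when burst-aligned speed returns to baseline, watch some clips, and try half and double your choice. Because any longer path touches more regions, compare with equally long burst-free windows matched for fish, condition and starting region. Run the simulation with both original and revised probabilities, and report how its predictions change.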